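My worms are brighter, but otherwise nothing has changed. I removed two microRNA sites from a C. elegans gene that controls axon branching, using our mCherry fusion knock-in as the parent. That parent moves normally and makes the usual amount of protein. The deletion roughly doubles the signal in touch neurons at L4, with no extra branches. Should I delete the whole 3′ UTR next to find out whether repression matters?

First repeat the two-site deletion in worms whose gene is untagged. Despite normal movement and abundance, mCherry could weaken the protein enough that doubling it has no visible effect. Deleting the entire UTR would leave that possibility open and might remove positive elements too.

1. Make the edit by fresh injection, since it is too tightly linked to mCherry to cross away.

2. Keep the tagged pair for expression, dividing mutant by parent fluorescence in L4 touch neurons after background subtraction. Check that RT-qPCR shows similar changes in both backgrounds.

3. After piloting a few temperatures, count branches in both mutants and both parents with the same separate neuronal marker. Let the untagged pair answer your question.

4. Compare a direct target between the parents to assess the fusion's activity.

Extra branches only in the untagged mutant would point to the tag, although nobody knows how common such interference is. If neither mutant branches abnormally, remove a parallel repressor and compare against that mutant alone before dismissing the sites.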